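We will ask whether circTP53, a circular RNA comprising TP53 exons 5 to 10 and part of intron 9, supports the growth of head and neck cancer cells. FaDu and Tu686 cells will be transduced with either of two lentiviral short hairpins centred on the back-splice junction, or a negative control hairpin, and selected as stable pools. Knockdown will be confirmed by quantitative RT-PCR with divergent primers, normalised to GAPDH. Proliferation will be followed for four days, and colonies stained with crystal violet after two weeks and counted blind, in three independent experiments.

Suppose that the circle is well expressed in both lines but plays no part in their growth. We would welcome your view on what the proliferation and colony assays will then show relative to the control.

The main way a dispensable circle could appear necessary is if the hairpins also lowered linear TP53 mRNA. That could matter, since cancer cells carrying mutant p53, as FaDu does, sometimes benefit from it. However, a guide of about 21 nucleotides centred on the junction matches only 10 or 11 consecutive bases at either site in the linear message, whereas efficient cleavage needs roughly 16 or more spanning the guide's centre. Even if the linear message outnumbers the circle tenfold or a hundredfold, those half matches make it a poor substrate. Seed pairing might repress it slightly, but a growth effect would probably require losing much of the protein. Primers outside exons 5 to 10 and a p53 blot would readily confirm that it is spared.

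Hairpins can also repress unrelated genes or compete with endogenous microRNAs. Small effects compound: with a doubling time of roughly 30 hours, a 5% slower growth rate leaves about 10% fewer cells after four days and about 30% fewer per colony after two weeks. Even so, a colony would have undergone around ten doublings, well beyond the six or so needed to reach a 50-cell cutoff, so counts should barely move. Your control shares the burden of transduction, selection and hairpin processing. The two junction guides necessarily overlap, but shifting them by a few bases changes their seeds, making a large shared off-target effect unlikely. Stable expression also means that knockdown should last through both assays.

You should therefore see a clear fall in circTP53 by quantitative PCR, with proliferation curves and colony counts essentially the same as the control for both hairpins in both lines. A small deviation with one hairpin would not be surprising, but I would expect no consistent growth defect.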